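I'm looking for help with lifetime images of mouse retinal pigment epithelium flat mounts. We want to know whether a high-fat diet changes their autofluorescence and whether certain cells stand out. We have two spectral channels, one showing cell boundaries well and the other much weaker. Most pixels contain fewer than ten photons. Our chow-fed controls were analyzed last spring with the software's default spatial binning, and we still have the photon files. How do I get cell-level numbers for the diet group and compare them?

Fit one pooled decay per cell, and redo the controls that way too. In dim retinal images, pooling tends to return longer mean lifetimes than spatial binning, so keeping last spring's numbers could create or conceal a diet effect. One unproven explanation is that small bins catch too few late photons to define the slow decay.

Start by outlining cells on a copy of the clearer channel, smoothing only that copy. Register the weaker channel using shared fluorescence patterns and transfer the outlines. Discard incomplete cells and one-pixel borders, then add the raw histograms within each outline. Where the mosaic is damaged, use regions instead.

Fit histograms holding at least 300 photons with two exponentials by maximum likelihood. The mean is τm = a₁τ₁ + a₂τ₂, where a₁ + a₂ = 1.

Next, measure the offset. The retinal evidence is narrow and other labs have had mixed outcomes, so your mice may behave differently. Apply default binning to the same files and report pooled minus binned τm for each image. Do this even if both give reduced χ² near 1. Randomly subsample cells to the counts in a default bin, which should lower τm if photon shortage is the cause. Repeat with Bayesian fitting to learn whether the estimator matters.

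To find distinctive cells, convert each histogram h(t) to phasor coordinates: g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω equal to 2π times your laser's repetition rate. These are considerably more repeatable than τm. Individual amplitudes and time constants are worse still, so reserve them for image averages.

Finally, reimage some fields and compare scan directions if you recorded both. Moving the mask one pixel should change little, while turning it 90° should ruin agreement. Test the diet effect with mice as your replicates.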